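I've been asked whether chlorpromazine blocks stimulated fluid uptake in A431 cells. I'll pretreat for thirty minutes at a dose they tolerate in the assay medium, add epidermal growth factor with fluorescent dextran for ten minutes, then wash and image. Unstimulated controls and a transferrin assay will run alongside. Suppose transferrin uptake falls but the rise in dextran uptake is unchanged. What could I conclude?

An inactive drug is the obvious worry, but the fall in transferrin would dispose of that.

I am also laying an inhibitor over a stimulus, having established tolerance only for the inhibitor. If both stress the membrane, their joint damage may pass for continuing uptake. With the pore-former pneumolysin, chlorpromazine increases injury and ceases to inhibit as the toxin dose rises. But that takes a stimulus that wounds the membrane. Mine binds a signalling receptor and makes no pores, so there is no such wound for the drug to worsen.

I'll run the plan as written, comparing each stimulated group with its own unstimulated control. I could report that the stimulated uptake resists chlorpromazine at a dose that inhibits transferrin entry, with no need for the combined-damage titration that a pore-forming toxin demands.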